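A microscopist would naturally assume that a fluorescent tension sensor missing one anchor marks zero force, since nothing can pull it. Yet in tissue this control can report more apparent tension than the intact sensor, possibly because truncation changes its shape. Subtraction then yields negative tension.

Geochemists meet a similar absurdity when they use freshly crushed rock as a blank for weathering products. It can release more into an extractant than weathered rock, probably because crushing exposes reactive faces. In both cases, making the blank seems to add the very signal it should lack.

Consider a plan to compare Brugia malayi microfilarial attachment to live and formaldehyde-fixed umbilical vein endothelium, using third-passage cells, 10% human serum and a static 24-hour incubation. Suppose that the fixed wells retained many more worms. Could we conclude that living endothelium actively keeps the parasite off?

Again the blank is heavily processed, and any signal added by processing counts against the effect sought. Fixation corresponds to truncation or crushing, and the apparent repulsion to negative tension. Aldehydes can raise adherence tenfold or more, perhaps by cross-linking or unmasking sites, so the conclusion would be unsafe. Findings vary among laboratories, and the increase needs checking locally.

To separate inactivity from surface chemistry, add unfixed monolayers treated with a titrated dose of sodium azide for two hours at 37°C and washed five times. Confirm that they remain inactive and confluent through 24 hours and that worms stay motile. If they bind like live cells, attribute the excess in fixed wells to fixation, and judge the need for activity from the azide comparison alone.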